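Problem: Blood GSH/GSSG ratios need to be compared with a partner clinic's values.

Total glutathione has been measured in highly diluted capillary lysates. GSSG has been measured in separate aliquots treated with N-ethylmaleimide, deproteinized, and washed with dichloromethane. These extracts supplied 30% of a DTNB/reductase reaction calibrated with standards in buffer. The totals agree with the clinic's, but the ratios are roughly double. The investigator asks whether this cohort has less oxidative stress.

Likely cause: Dichloromethane carried into the reaction roughly halves reductase cycling. GSSG then reads about twofold low, doubling the ratio, while the unextracted totals are unaffected.

Remedy: Withhold the biological interpretation. Confirm the problem by comparing a fully processed standard with one in buffer. Processed standards remove the bias but cannot recover sensitivity, and chloroform or ethyl acetate would inhibit more. Repeat the assay using three extractions with five volumes of 1-octanol, discarding each upper layer. This retains about 95% of the rate without evaporation. Calibrate with identically treated standards, then calculate (total − 2 × GSSG)/GSSG, with total in GSH equivalents.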